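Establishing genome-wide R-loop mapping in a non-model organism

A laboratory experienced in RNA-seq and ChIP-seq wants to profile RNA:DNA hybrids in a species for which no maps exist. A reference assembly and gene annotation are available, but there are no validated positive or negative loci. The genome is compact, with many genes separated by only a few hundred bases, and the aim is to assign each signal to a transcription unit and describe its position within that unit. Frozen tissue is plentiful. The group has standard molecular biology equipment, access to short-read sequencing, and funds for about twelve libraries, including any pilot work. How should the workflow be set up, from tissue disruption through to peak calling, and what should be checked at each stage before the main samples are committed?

I'd use strand-specific DRIP-seq with mung bean nuclease and sonication, since restriction fragments would merge neighbouring genes.

Grind tissue in liquid nitrogen, isolate nuclei, lyse with SDS and proteinase K at 37°C, and gently phenol-extract. Confirm the DNA is intact and treat with RNase III. Digest with mung bean nuclease (start at 5 U per 100 µl, overnight, 37°C), which cuts R-loop junctions while largely sparing hybrids. Don't substitute S1, which can shift boundaries. Re-extract, sonicate to 200 to 300 bp, and check the size. Immunoprecipitate about 5 µg with 10 µg S9.6.

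Before sequencing, require tenfold, RNase H-sensitive qPCR enrichment of a synthetic hybrid spike-in. If recovery is poor, titrate the nuclease. If sonication destroys recovery, try four-base cutters.

Pilot three single-stranded DNA libraries: IP, input and RNase H-treated IP. Check complexity and template-strand bias against RNA-seq, then validate positive and negative loci by DRIP-qPCR on restriction-digested DNA.

Spend the remaining nine on three biological replicates of that trio. Call each strand against input with MACS2, using your effective genome size, and keep reproducible, RNase H-sensitive peaks.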